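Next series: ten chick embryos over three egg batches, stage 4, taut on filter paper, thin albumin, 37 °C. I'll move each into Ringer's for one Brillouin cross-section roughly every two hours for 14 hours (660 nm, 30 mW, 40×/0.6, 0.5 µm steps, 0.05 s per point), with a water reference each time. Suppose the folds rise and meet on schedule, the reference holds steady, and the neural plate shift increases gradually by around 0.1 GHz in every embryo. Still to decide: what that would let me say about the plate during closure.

I could say that the neural plate's longitudinal modulus rises progressively as the folds elevate and meet. On a baseline of roughly 6 GHz, 0.1 GHz is a shift of just under 2%, or roughly 3% in modulus at constant density and refractive index. That is stiffening in the high-frequency, compressive sense that Brillouin measures.

Could culture or repeated illumination produce the rise? Either would have to change the tissue steadily in all ten embryos while leaving closure on schedule, although folding is itself sensitive to damage and altered mechanics. Filter paper culture preserves blastoderm tension and routinely supports development well past these stages. The tissue absorbs very little at 660 nm, each point gets only 50 ms, and any slight heating dissipates long before the next scan. About eight single sections also expose very little of the plate. Neither is a credible source of the trend, and the steady water reference excludes instrument drift.

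I'll plot each embryo's shift against stage and report the increase as accompanying normal closure.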